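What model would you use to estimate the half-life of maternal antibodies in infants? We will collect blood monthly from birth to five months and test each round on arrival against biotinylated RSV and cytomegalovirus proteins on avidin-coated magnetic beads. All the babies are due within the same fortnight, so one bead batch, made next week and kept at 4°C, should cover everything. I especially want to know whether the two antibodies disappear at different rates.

Fit log concentration against age with a mixed model, using natural logs and half-life = −ln(2)/slope. First, though, change your bead storage. Refrigerated biotinylated antigens can drift up or down over weeks, creating a false difference between half-lives. Immediately after loading and blocking, freeze single-run aliquots at −80°C in ordinary storage buffer, and thaw each only once. After 24 hours, confirm that thawed and refrigerated beads give matching serum dilution curves. The six-month frozen limit has little formal support, so chart freshly thawed control serum for both antigens on every plate.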